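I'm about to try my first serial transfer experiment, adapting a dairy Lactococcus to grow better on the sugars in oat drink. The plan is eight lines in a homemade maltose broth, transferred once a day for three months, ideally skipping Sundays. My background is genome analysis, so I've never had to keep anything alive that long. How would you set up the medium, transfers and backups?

I'd grow 5 ml static cultures at 30 °C and transfer 50 µl daily. That gives 6.6 generations per transfer, or about 500 in three months with Sundays off.

1. Check the sugars in your target drink. Maltose often dominates, but some brands contain plenty of glucose.
2. Make an M17-style broth containing, per litre, 5 g tryptone, 5 g soy peptone, 5 g meat extract, 2.5 g yeast extract, 19 g disodium glycerophosphate, 0.5 g ascorbic acid and 0.25 g magnesium sulphate, at about pH 7. After autoclaving, add filter-sterilised maltose to 0.5%. Bought M17 is easier, provided it is lactose-free.
3. Run a practice week. Confirm that the ancestor grows clearly better with maltose than without sugar, and reduce the maltose if the final pH falls below about 5.5. If density drops with successive transfers, start with 1:20 dilutions.
4. Found each line from a separate colony, and freeze and sequence those founders so that you can exclude existing mutations.
5. Transfer at the same time daily, using filter tips and opening one line at a time. Carry an uninoculated blank, record OD and refrigerate yesterday's tubes as your first backup.
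6. On Saturday, refrigerate the grown cultures, or transfer them as usual and leave them until Monday. I'd do the latter if your practice week shows good survival after 48 hours.
7. Freeze every line weekly in 20% glycerol at −80 °C, in duplicate, and streak each to check for contamination. After a mishap, restart from that line's last clean sample and log it.

Every month, compare the lines with their founders in oat drink itself, using pH and plate counts because it is too cloudy for OD. Dairy lactococci readily lose plasmids carrying lactose and protease genes in rich broth, so gains may not carry over. If performance in the drink is the real goal, consider evolving four of the lines directly in UHT oat drink.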